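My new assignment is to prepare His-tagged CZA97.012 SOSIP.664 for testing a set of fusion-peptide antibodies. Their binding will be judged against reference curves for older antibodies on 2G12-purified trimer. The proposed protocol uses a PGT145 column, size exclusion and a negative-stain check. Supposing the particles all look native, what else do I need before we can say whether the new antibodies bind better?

The detail that stops me is PGT145, given that the reference curves use 2G12 material. With this very trimer, purification through the apex with PGT145 gives less fusion-peptide antibody binding, however native the particles look. Good new antibodies could seem mediocre. Glycan differences might be responsible, or perhaps a persistent conformation, but I needn't settle that.

I also can't simply normalize to VRC01 or PGT121. Their binding appears to fall too, although the evidence is thinner and I'd have to check it myself.

If the lab wants PGT145, I'll first send half of a small harvest through each column, then elute and size-fractionate them identically. I'll capture equal amounts by the tag and run replicate ELISA titrations of the old and new antibodies, those two controls, PGT145 and 2G12. Differences must hold up in a second harvest and by surface plasmon resonance. Measuring the bias won't remove it, so we'd still need new reference curves.

For this job, I'll stay with 2G12 and run old and new antibodies together on one lot.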